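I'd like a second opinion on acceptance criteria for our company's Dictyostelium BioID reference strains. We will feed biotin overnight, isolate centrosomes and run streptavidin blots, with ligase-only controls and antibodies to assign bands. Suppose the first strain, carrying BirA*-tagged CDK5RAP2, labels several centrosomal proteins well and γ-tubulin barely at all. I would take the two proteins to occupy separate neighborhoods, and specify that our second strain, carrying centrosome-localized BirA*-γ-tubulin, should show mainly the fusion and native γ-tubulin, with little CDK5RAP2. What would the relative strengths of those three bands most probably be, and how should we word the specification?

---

The specification assumes that labelling is reciprocal, so I first ask what a weak γ-tubulin band means. Streptavidin signal depends on proximity, but also on how many accessible lysines the target offers and how much of it survives isolation. γ-Tubulin is compact, and much of its surface is covered by partners in its complex and by the microtubule end. CDK5RAP2 is a long, largely coiled-coil scaffold that should offer many exposed lysines.

Could they really occupy separate neighborhoods? Both belong to the Dictyostelium corona, and CDK5RAP2 family proteins recruit γ-tubulin complexes. A ligase on a distant end of the scaffold might fail to reach γ-tubulin, but that would not stop a ligase on γ-tubulin from reaching the nearest stretch of scaffold. Poor biotin supply or an inactive ligase cannot explain the first result, since other proteins label well, and the controls and antibodies should handle background and band identity.

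So I suspect γ-tubulin is nearby but a poor acceptor. If so, native γ-tubulin should remain hard to label in the second strain. The fusion is different, because it can biotinylate its own tag and linker. Meanwhile, overnight labelling should load neighboring CDK5RAP2 with several biotins per molecule. The proposed criterion could therefore reject a good strain.

I expect strong CDK5RAP2, comparable to or above the fusion, with native γ-tubulin faint or undetectable. I am fairly confident that native γ-tubulin will be weakest, and less sure of the order of the other two.

I would write: "The fusion localizes to centrosomes and is detectably biotinylated. CDK5RAP2 labelling above the ligase-only control is expected and may exceed that of the fusion. Biotinylation of native γ-tubulin is not required." Numerical limits should wait until independent preparations of this strain have been measured.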